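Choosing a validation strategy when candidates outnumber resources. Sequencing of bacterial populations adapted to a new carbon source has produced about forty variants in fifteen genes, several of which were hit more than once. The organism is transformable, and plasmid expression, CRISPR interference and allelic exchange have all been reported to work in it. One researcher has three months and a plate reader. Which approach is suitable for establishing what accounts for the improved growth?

Use allelic exchange, because it tests the actual variants at native expression.

1. In weeks 1 and 2, choose four or five genes, prioritising independent hits and high frequency, with one allele each.
2. By week 8, build each into the ancestor and revert the top two in sequenced evolved clones, testing sufficiency and necessity. Copy even stops and frameshifts exactly: deletions often mimic them, but can have the opposite effect. Keep two independent isolates per construct.
3. Compare growth rate, lag and yield with the ancestor and evolved clones on both carbon sources, using randomised wells on three days.
4. Spend the remaining time combining alleles if singles explain only part of the gain.

If exchange proves slow, screen likely loss-of-function variants by CRISPR interference, watching for polarity in operons, but don't drop a repeatedly hit gene because knockdown fails to help. Plasmid expression is better for amplifications or suspected gains of function.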